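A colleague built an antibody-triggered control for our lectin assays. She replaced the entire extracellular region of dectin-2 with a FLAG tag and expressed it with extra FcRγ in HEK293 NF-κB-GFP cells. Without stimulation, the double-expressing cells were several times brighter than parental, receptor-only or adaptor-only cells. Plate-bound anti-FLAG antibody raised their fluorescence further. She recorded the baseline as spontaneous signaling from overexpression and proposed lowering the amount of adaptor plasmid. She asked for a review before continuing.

Most people would first turn down the expression, and that is the right move here.

There is a situation in which her reading would be premature. When intact dectin-2 is paired with abundant FcRγ, weak binding to glycans on cells or in serum can become visible as a high baseline. Unstimulated wells then contain ligand after all. The test is about 48 hours of culture in 25 mM mannose, compared with the same concentration of galactose.

Her construct, however, has no extracellular lectin domain. It has no site with which to bind those glycans and none for mannose to occupy. The dim adaptor-only cells also argue against a native receptor being responsible. Spontaneous signaling by the overexpressed complex is the sensible interpretation, and she can proceed as follows.

1. Hold the receptor plasmid constant and prepare a twofold dilution series of the adaptor plasmid. Make up the total DNA with empty vector so that transfection conditions remain comparable.
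2. Include parental, receptor-only and adaptor-only cells again to show how low the baseline can reasonably go.
3. Stain a separate sample from each condition for surface FLAG, since reducing the adaptor may also reduce the amount of receptor at the surface.
4. Divide the remaining cells between wells coated with anti-FLAG and wells coated with an isotype control. Incubate them for the same period, about 16 hours.
5. Measure GFP in live single cells at fixed cytometer settings. Record the medians and inspect the overlap between stimulated and control distributions.
6. Choose the adaptor amount that separates those distributions most cleanly, even if it does not give the brightest response, and confirm it in an independent transfection.

Her notebook entry can stand as written, and no sugar competition is needed.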